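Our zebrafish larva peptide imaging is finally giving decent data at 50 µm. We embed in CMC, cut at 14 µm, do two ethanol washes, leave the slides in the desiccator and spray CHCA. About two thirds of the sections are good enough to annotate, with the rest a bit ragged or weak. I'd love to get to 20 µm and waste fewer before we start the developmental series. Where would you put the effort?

I'd put the effort into section quality, especially drying after the washes. Larval tissue is watery and can crack as solvent evaporates, and damage that is tolerable at 50 µm will be obvious at 20 µm.

1. Find where the losses happen. Photograph a dozen sections at 10x after mounting, washing, drying and spraying. Tears present from the start point to cutting, missing pieces to adhesion, and new fissures to drying. Intact but weak sections suggest salt or matrix problems.

2. If they crack, use 70%, 95% and two changes of dry absolute ethanol, about 30 seconds each, without drying between jars. Compare your desiccator with CO2 critical point drying, which an EM facility can often provide. Load the slides still wet with alcohol, so that no receding liquid surface pulls on the tissue. Hexamethyldisilazane is a simpler alternative. Check cracking and peptide signal on adjacent sections with either, since the benefit in larvae is uncertain.

3. If they tear or lift, blot excess water before embedding, freeze quickly and try 5% gelatin with 2% CMC for better support. Cut at 10 to 12 µm at around minus 20 °C with a fresh blade, onto polylysine-coated ITO slides.

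4. Tune the matrix next. Start with 5 mg/mL CHCA in 50 to 70% acetonitrile with 0.1 to 0.2% TFA, in light passes that dry fully. Aim for crystals well below 10 µm. If signal spreads beyond the tissue, spray drier. Sublimation with gentle rehydration is the fallback, though peptide extraction is often poorer.

5. Check that you have signal to spare. A 20 µm pixel covers about a sixth of the area, so confirm that your key peptides survive and that the ablation marks don't overlap. If they fade, a solid 30 µm image is more useful.

Pilot on your youngest and oldest stages, since the youngest will probably be most fragile, then fix the protocol. Embedding several aligned larvae per block and mixing stages on each slide gives you spares and keeps batch effects from looking like development.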